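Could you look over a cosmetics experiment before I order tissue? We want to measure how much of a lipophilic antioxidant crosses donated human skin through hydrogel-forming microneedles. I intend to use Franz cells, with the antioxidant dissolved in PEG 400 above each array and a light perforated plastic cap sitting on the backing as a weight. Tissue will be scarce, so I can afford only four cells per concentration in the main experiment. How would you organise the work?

Spend a little tissue on checking that cap. With pig skin and PEG 400, a light weight that merely sits on a hydrogel array can produce zero-delivery cells among successful ones, probably because the needles lift out before swelling. Your cap and tissue might fare better, but four replicates leave little room for losses.

Set up several capped cells and several clamped ones, inserting every array the same way. For the clamped version, put a 0.5 mm spacer ring around the inserted array so that it can expand. Add a rigid steel grid with openings for the liquid, secure it between the donor chamber and the skin, and then dose. This is one practical way of keeping most arrays in for a day, and you should check its fit on your tissue.

After 24 hours, open each cell and see whether the needles are embedded. Do this in the main experiment too, and do not read a loose array's zero as poor antioxidant delivery. Use caps if none of their arrays comes loose. Failing that, use grids if they prove more secure.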